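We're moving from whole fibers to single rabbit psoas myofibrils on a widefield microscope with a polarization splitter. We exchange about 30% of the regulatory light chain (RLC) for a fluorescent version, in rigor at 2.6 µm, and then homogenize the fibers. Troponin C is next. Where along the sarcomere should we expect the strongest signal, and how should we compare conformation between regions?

Your images inherit their brightness pattern from the rigor exchange, when crowded overlap probably hindered entry more than cross-bridge strain loosened RLC. Expect RLC to peak in the P-zone, near the filament center, and troponin C in the I-band.

Since brightness tracks incorporation, compare conformation using the intensity-normalized orientation parameter P2 from four polarization combinations. Fit zonal densities ρ to total intensity, then fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], convolving with your measured point spread function (PSF). Reports of this bias vary, so check whether blurred uniform labeling fits equally well.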